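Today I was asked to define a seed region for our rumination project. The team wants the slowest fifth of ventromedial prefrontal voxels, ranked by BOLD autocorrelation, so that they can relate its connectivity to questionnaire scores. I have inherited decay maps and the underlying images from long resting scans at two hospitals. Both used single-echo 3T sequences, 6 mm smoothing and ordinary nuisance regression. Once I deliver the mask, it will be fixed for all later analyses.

Everything downstream depends on what my ranking selects. With this preprocessing, weak signal beside the sinuses can come with long autocorrelation, so the top fifth might largely outline dropout. Its connectivity could then track breathing or fidgeting, and we might credit that to rumination.

Before thresholding, I'll make a temporal signal-to-noise (tSNR) map for each hospital, dividing the voxel mean from before denoising by the standard deviation over time. Not every group sees low tSNR go with slow decay, so I'll look at our scatterplots and see how they respond to different smoothing and filtering.

Then I'll regress decay time on tSNR, one hospital at a time, and correlate the two sets of residuals across voxels. If they agree, I'll rank voxels by residual and build the seed from those that score highly at both hospitals, without looking at the questionnaires. If they disagree, I'll tell the team that these maps cannot support a seed defined by timescale.

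Even a replicated mask needs a caveat, since people at both hospitals have sinuses in much the same place.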